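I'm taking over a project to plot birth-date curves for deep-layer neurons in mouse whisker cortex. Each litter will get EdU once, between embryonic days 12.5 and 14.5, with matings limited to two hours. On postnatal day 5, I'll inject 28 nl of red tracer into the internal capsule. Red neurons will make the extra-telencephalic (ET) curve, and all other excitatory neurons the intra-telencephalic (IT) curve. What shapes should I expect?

Uncertain conception times could blur the curves, but the short mating window deals with that.

What bothers me is building one curve from the leftovers of the other. That presumes complete delivery, and any cell that slips through gets counted as something it isn't. I remember that cells given several mixed plasmids often express only a subset, for no known reason. Supplying something to a population doesn't establish that it worked in each member.

Here, small capsule injections catch mostly day 13.5 neurons and next to none from day 12.5. I should get a sharp ET peak, preceded by a spurious early IT wave. Those early cells don't take callosal tracer either, so my plot could show the birth order reversed.

The IT curve needs its own measurement. I'll flood the corpus callosum with 0.5% fluorescent cholera toxin B in another colour on postnatal day 5, before the temporary axons disappear, using two deposits of about 460 nl. On day 10 I'll score the opposite hemisphere, where the red injection will go, checking for good filling and almost no double labelling. Cells with neither colour get a third curve.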